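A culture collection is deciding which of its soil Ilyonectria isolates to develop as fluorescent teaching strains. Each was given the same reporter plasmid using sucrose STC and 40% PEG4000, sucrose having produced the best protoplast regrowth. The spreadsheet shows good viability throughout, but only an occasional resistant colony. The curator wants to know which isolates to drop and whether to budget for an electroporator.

1. What would a quick shortlist get wrong? It could discard transformable isolates. The sugar that regenerates protoplasts best can nearly abolish transformation when used in STC and PEG.

2. What should precede the decision? Retest with 200 g/L mannitol, warmed to dissolve, alongside sorbitol and sucrose. Cross each with 20%, 40% and 60% PEG4000 in triplicate, keeping protoplasts, DNA and plates constant.

3. What should guide the budget? Use each isolate's transformant count under its best combination. Mannitol with 40% PEG may raise yields dozens of times, though few isolates have been examined.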